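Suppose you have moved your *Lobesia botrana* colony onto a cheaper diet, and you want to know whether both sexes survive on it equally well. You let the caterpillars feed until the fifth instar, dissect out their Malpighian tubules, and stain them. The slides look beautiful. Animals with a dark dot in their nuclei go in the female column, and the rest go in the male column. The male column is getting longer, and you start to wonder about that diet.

Within one species, that dot can change with age and ploidy. It is made of W chromosome copies, and in *Lobesia* females it is obvious at the third instar, minute or missing in big fifth-instar nuclei, and broken up in adults. So your male column may contain females, however good your stain. How many, we don't know. Relabel that column "undetermined". Next time, look for ovaries or testes while you have the caterpillar open, or, if an earlier sample answers your question, stain third instars beside others of known sex.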